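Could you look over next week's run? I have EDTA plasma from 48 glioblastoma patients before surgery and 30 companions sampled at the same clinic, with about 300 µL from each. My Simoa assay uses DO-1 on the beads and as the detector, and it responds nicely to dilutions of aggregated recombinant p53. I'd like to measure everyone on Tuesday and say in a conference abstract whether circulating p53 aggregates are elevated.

A Tuesday abstract could wrongly report little or no elevation. Your pair can recognise ordinary p53 dimers and tetramers, which probably lift control readings enough to mask the difference you want. The recombinant dilution series gives no warning of that.

Spend Tuesday on a pilot instead. Biotinylate PAb240, which binds p53 only where it has unfolded, and thaw aliquots from twelve patients and twelve companions processed identically. Measure each on DO-1 beads with each detector.

Per test, use 20 µL plasma, bath-sonicated for five minutes in ice water, with 80 µL diluent. Allow 30 minutes at 30°C for capture, ten minutes with 0.3 µg/mL detector and ten with 150 pM streptavidin-β-galactosidase, washing after each.

Commit the remaining samples to the detector that distinguishes patients and leaves companions near the blank. Expect that to be PAb240, despite a severalfold smaller signal.

In the abstract, call the analyte unfolded p53 until pull-down and super-resolution imaging show clusters larger than denatured monomer. Leave diagnostic cutoffs until you have an independent cohort.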